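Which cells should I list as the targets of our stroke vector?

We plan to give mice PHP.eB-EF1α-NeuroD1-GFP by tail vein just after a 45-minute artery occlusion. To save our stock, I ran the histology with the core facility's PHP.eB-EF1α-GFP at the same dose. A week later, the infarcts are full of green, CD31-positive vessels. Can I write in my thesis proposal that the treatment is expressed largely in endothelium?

Best answer: The vector in your sections has no NeuroD1 in it. PHP.eB enters the brain through endothelium, which both injury and cargo can alter, so matching the capsid and promoter is insufficient. Stroke can take plain GFP from a few percent endothelial to about half, while NeuroD1 can leave the label mostly neuronal. You could be overstating the endothelial share by tens of times.

Repeat the histology with NeuroD1-GFP itself in stroked mice, at your treatment dose, route and timing. Run stroked and healthy GFP-only mice alongside. Take brains around days 3 and 7 and at your endpoint, since early vascular and astrocytic expression can fade. Stain for GFP and NeuroD1 with CD31, NeuN, GFAP, Iba1 and Olig2. Score core, peri-infarct and contralateral tissue separately, giving densities as well as percentages.

If the vessels go dark, test endothelial cells for cargo RNA and vector genomes before calling them negative. Evidence for this shift is limited to a narrow set of conditions, so let your own counts decide what the proposal says.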